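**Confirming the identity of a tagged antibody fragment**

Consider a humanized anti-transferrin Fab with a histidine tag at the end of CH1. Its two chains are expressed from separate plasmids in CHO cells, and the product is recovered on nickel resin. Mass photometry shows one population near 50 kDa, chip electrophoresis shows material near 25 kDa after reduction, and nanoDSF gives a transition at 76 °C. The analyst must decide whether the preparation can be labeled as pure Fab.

Most analysts would first add SEC-MALS for confirmation, but it would return about 50 kDa for either of two products. The chaperone BiP normally retains unpaired heavy chains, yet some humanized sequences pair with themselves and are secreted even when light chain is present. The resulting disulfide-linked dimer of Fd (VH-CH1) carries the tag, reduces to 25 kDa chains and melts like Fab. It should not be expected to bind antigen.

The deciding measurement is non-reduced intact LC-MS. Calculate the masses of Fd–light, Fd–Fd and light–light, subtracting 2 Da per disulfide and allowing for tags and modifications, and search for each. Keep the disulfides intact, because a mixture also yields both chains on reduction.

If only Fab and Fd dimer appear, resolve the reduced chains and measure their calibrated molar Fd:light ratio, R. The dimer fraction is (R−1)/(R+1). Repeat the expression with more light-chain plasmid, then recheck mass and binding. Many sequences make no detectable dimer, but until pairing is measured, the label should read "consistent with Fab, Fd homodimer or a mixture."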